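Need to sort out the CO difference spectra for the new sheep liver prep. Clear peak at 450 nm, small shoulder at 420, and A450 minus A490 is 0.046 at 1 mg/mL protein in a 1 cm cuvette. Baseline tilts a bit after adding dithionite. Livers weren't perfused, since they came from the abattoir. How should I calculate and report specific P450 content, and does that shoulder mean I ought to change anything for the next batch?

You have about 0.51 nmol P450 per mg protein, a reasonable value for sheep liver microsomes. Divide 0.046 by the extinction coefficient of 91 per mM per cm to get 0.51 nmol/mL, then divide by 1 mg/mL. That assumes dithionite in both cuvettes and CO in the sample only.

Correct for the tilt first, since an error of 0.005 shifts your answer by about 10%. Reduce the suspension, split it, let it stabilise and record the baseline, then bubble CO gently for 30 to 60 seconds and scan until the peak stops growing. Use only a few grains of fresh dithionite. Report the mean and SD of triplicates, with the coefficient, protein assay and a note of the shoulder.

That shoulder is most likely haemoglobin from the unperfused livers, possibly with some P420, and a small one is no reason to reject the prep. To distinguish them, add CO without dithionite. Haemoglobin gives a peak near 420 straight away, whereas P420 needs reducing.

For the next batch, slice and rinse the liver in cold 1.15% KCl, and wash the microsomal pellet once by resuspending and respinning. If it proves to be P420, get the tissue on ice sooner and store the microsomes in 20% glycerol at minus 80 °C. If haemoglobin persists, use the dithionite difference method, with CO in both cuvettes and a coefficient of 104.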